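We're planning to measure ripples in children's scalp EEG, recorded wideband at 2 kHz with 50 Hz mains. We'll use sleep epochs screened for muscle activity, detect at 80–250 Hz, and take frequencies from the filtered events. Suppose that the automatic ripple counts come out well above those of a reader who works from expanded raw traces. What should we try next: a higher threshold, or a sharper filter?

Best answer: Muscle is everyone's first suspect on the scalp, but you will have screened those epochs out.

Consider that your program judges events after their surroundings in frequency have been removed, whereas your reader sees them whole. A burst of only a few cycles smears energy well to either side of its own frequency. A program confined to a neighbouring range can detect the smear and report it as an oscillation in that range.

With intracranial electrodes, this turns strong gamma bursts into false ripples. On the scalp I'd treat it as a suspicion, but it would give just the excess you describe. A sharper filter would still pass the energy above 80 Hz, and a higher threshold could lose faint ripples while keeping strong gamma.

I would first find out where the detections actually peak, because triggering an 80–250 Hz detector doesn't settle that. Keep their times, take a one-second unfiltered window around each, and examine its Stockwell spectrum at the envelope maximum, searching down to 60 Hz. Confirm borderline cases in the raw trace, where cycles more than 12.5 ms apart mean a frequency below 80 Hz. If this explanation is right, such events should be concentrated among those your reader didn't mark. List them separately as gamma, and recalculate agreement using the events that peak within the ripple band.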